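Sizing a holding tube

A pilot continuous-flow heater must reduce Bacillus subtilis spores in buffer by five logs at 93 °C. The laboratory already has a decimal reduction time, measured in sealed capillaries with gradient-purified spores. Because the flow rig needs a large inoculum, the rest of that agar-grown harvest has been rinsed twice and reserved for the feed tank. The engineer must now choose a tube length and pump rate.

Begin by measuring the kill time of the rinsed spores that will enter the tank. Lightly washed spores outlast purified spores of the same harvest in wet heat, particularly after growth on agar, so the existing value is likely to give too short a tube. Agreement in core water, calcium dipicolinate and germination would not rescue the calculation, since purification can lower resistance without altering them.

Load capillaries with the actual feed, heat them at 93 °C for a series of times, and plot log10(N/N0), where N/N0 is the surviving fraction. Read off the time at −5. Substitute 5D, with D = −1/slope, only if the plot is straight that far. Repeat with an independent harvest and take the longer time, allowing extra for warm-up and batch variation. Size the tube so that even the fastest-moving liquid receives this exposure, then confirm the reduction at the outlet with the same feed.

The effect is known mainly from dense suspensions, and no general correction factor exists. Its size in a dilute feed has to be measured.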